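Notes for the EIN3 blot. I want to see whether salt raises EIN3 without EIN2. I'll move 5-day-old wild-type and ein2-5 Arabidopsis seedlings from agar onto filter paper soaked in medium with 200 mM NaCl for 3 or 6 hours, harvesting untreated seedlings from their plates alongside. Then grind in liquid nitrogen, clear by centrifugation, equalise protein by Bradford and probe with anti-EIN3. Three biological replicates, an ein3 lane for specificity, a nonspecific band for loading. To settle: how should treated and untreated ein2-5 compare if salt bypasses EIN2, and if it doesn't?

Your treated seedlings get lifted and laid on wet paper as well as salted, while the controls stay put, so handling does not automatically cancel. Could it raise EIN3 by itself? Touch and wounding stimulate ethylene production, which could inflate the wild-type response. But ethylene stabilises EIN3 through EIN2, and ein2-5 blocks that route. To fool you in the mutant, gentle transfer would need its own EIN2-independent effect, strong enough to give a clear band hours later. That is much less likely than an effect of 200 mM NaCl.

Light and sugar also affect EIN3 stability, but should contribute little if illumination and the base medium stay the same. Harvesting alongside matches time of day, and equalising protein handles salt-induced water loss.

If salt bypasses EIN2, treated ein2-5 should show more EIN3 than untreated ein2-5 at 3 or 6 hours, probably rising from a barely detectable baseline and possibly staying below wild-type levels. If salt requires EIN2, both mutant samples should remain similarly faint or blank while the wild type rises. Your comparison can distinguish those outcomes. A salt-free paper transfer would be a cheap confirmation, and matters most if you want to quantify the wild-type response.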